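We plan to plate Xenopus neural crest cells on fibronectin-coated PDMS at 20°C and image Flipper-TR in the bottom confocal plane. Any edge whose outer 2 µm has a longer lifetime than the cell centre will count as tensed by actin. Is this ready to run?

**Best answer:** Your rule depends on a narrow border, and measurements there tend to sweep in whatever is next door. Biofilm images do this when they count loose clumps as attached growth.

Here the intruder is probably free membrane sloping up into the slice. Mammalian cells on glass or PDMS read lower in adhered membrane; on glass the gap is about 0.25 ns, with an actin-independent, high-lifetime rim of 1–2 µm that is likely on PDMS as well. If frog cells do too, even retracting edges could pass your test.

Change the rule first. Profile at least 10 µm inward where possible, and require a roughly linear decline beyond the rim. Compare with shape-matched, actin-arrested cells, which should keep the rim and lose the long slope, and subtract their profile.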